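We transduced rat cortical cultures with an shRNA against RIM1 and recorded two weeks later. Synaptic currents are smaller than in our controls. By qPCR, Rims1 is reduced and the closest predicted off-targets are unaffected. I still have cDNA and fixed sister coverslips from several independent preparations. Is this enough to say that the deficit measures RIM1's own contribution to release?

Not yet. Spend that cDNA on the genes RIM1 works with. Your checks address what the hairpin might bind, but neurons living with a knockdown for two weeks may also turn down genes with no sequence resemblance to it.

In fly motor neurons, silencing one active-zone gene can deplete a partner nearly as effectively as targeting that partner. The evidence is narrow and the mechanism unsettled, so you need to test whether your rat cells do anything similar.

Start with Unc13a, which encodes Munc13-1, because its loss could readily explain your currents. Add Rims2, Rimbp2, Cacna1a and Cacna1b, and rerun Rims1. If you also study firing, include relevant potassium channels and a neuronal transcript expected to stay steady.

Use a non-targeting shRNA in the same vector at a matched dose, and check reporter expression. Sort transduced neurons if other cells would dilute the signal. If possible, run the same panel after direct Unc13a knockdown. That gives you a benchmark and shows whether the effect runs both ways, which you cannot assume.

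For every gene, raise its amplification factor per cycle to the power (control Ct − knockdown Ct). Divide by the geometric mean of the equivalent values for references verified as stable in your cultures. Use variation among independent preparations to plan for detecting a 30–50% reduction. Don't dismiss a moderate fall because it misses a cutoff, and call a partner preserved only if its confidence interval excludes a loss that would matter.

Follow decreases onto your coverslips, summing partner fluorescence within active zones identified by a marker such as Bassoon. Stain Munc13-1 regardless, since RIM also helps recruit it.

If partners are down, describe the phenotype as a combined perturbation. Repeat with a non-overlapping shRNA or knockout to separate biological coupling from stray silencing, then restore the partner to see how much transmission returns.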